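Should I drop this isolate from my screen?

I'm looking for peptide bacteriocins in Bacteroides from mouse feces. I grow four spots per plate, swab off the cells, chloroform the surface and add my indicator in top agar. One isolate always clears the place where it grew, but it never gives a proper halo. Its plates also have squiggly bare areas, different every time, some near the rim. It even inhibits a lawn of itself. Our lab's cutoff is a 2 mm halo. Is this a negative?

Keep it. A halo cutoff assumes that the inhibitor spreads outward through the agar. Some Bacteroides peptides do that badly and seem to get pushed over the surface by the top agar instead. You then see a bare footprint plus squiggles and stray patches, potentially well away from the producer. Self-inhibition doesn't disqualify it either, as these producers can do that.

You can't yet say that the patches by the rim belong to this isolate, though, or to whichever one is closest. Split all four onto separate plates and add a fifth with nothing spotted. Circle the growth before swabbing, draw an arrow for your pour, and don't swirl more than necessary. Log the footprint, attached squiggles and loose patches individually. If an isolate repeatedly inhibits when alone, call it positive whatever the shape, but don't treat squiggle length as strength.

The explanation hasn't been directly demonstrated, so run another set poured the opposite way. If the squiggles follow your arrow, displacement is likely. If the empty plate has them too, troubleshoot your top agar.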